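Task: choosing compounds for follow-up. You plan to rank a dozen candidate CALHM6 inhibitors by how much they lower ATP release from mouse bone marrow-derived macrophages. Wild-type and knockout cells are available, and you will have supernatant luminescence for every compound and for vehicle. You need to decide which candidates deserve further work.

Supernatant ATP comes from several sources, and a ranking means something only if part of it depends on CALHM6. Brief calcium withdrawal, although effective for CALHM1, produces no such detectable part. The cause is unknown, but the consequence is that even a good inhibitor would look inactive.

Establish a genotype gap with vehicle first. Seed 150,000 resting cells per well of a 48-well plate in calcium-containing medium. Apply poly(I:C) at 50 µg/ml, LPS at 100 ng/ml and ARL 67156 at 1 mM together, with ARL 67156-only controls for both genotypes. Sample after three undisturbed hours, using nanomolar standards in matching medium. The gap, G, is the wild-type rise minus the knockout rise. Expect only around 10 nM, so replicate well.

Repeat with each candidate, and calculate:

Fractional inhibition = 1 − G(compound)/G(vehicle).

Include each compound in the standards to catch luciferase interference, and check LDH for toxicity. A smaller gap does not prove pore block. Advance the compounds that lower the wild-type rise while leaving the knockout's unchanged.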